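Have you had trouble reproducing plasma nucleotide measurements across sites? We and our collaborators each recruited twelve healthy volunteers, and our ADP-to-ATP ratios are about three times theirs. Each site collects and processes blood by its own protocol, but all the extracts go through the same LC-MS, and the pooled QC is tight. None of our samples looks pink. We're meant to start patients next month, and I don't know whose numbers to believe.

This is a well-known problem, and I wouldn't trust either set yet. Your QC only vouches for the LC-MS, leaving three likely handling causes:

- Platelets may release ADP in your samples, so draw gently, discard the first tube and spin twice.
- ATP may be degrading to ADP, so collect directly into stop solution containing EDTA and platelet and transport inhibitors.
- Invisible haemolysis may raise their ATP, so use wide needles and avoid shaking.

Have both teams collect and process blood side by side from four volunteers. Compare absolute concentrations, using platelet factor 4 for platelet release, a labelled ATP spike at collection for breakdown, and free haemoglobin for lysis. Adopt the cleaner protocol with fixed timings. If a gap persists, recruit controls at both sites and compare within site.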